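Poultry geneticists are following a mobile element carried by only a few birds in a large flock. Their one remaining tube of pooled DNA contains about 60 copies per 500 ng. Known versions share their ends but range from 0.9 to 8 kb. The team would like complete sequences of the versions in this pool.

**1. What would most people try first, and why does it disappoint?**
Most would separate sizes, reasoning that a small per-cycle advantage becomes overwhelming after 40 cycles. That sacrifices scarce DNA on the strength of guessed efficiencies. When PCR is broken into short, purified rounds, long products generally persist, probably because reagents are replaced and primer artifacts removed.

**2. What should the team do instead?**
In about six independent reactions, they should pre-amplify for six cycles and attach molecular identifiers with universal tails in two more, bead-cleaning after each stage. The decisive stage is four rounds of ten LongAmp cycles, with ten-minute extensions at 65°C. Each ends with 1.0× beads and a 30 µl elution, of which 10 µl enters the next fresh mix. After sequencing, they build a consensus per identifier pair, excluding chimeras, and merge similarly sized sequences exceeding 99.5% identity.

**3. How will they know it worked?**
Bands should extend to 8 kb, and deduplicated lengths should resemble those from limiting dilution. Neither proves accurate abundances. Because the evidence concerns human DNA, they should pilot one reaction first.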